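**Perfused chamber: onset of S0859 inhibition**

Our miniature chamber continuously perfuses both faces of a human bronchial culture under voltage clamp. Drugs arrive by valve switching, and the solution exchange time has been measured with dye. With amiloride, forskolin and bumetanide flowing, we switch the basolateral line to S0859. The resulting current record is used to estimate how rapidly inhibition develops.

1. Make the same switch on a sister culture perfused with CFTRinh-172, and run a vehicle switch too. S0859 itself can briefly increase current without CFTR, so allowing for exchange time alone leaves a false delay.

2. Time that increase and begin fitting after it ends. Use I(t) = I∞ + A·exp(−t/τ), where I∞ is the plateau and A the amplitude. Earlier points mix opposing responses.

3. If you need those points, try CaCCinh-A01 in the apical line, since calcium-activated chloride channels appear to carry the increase. Keep it only if the increase disappears and the forskolin response is intact, because suppression can fail and the blocker can inhibit CFTR.

4. Alternatively, subtract the sister culture's change from baseline, but only when that change returns to zero. In some preparations S0859 lowers current without CFTR, and subtraction would cancel true inhibition.

5. Refit from a later start, because these corrections are unvalidated for kinetics. Report a stable τ as apparent. If the increase masks most of the fall, give only the final inhibition.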